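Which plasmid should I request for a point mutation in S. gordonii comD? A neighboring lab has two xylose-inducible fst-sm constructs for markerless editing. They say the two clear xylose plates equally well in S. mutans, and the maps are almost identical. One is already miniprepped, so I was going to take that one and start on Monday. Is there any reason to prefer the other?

Request both and sequence them, paying attention to XylR residue 7. A7T gives roughly thousandfold selection in S. gordonii, whereas A7S gives essentially none, and S. mutans cannot tell them apart. Start with A7T, but verify it, since strain coverage is thin.

Put each variant at comD in your strain and plate dilutions of several clones with and without 1% xylose. Proceed if xylose cuts CFU/mL at least a thousandfold and uninduced growth is normal. If the counts match, extra picking is impractical. Change the variant and check a second locus.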